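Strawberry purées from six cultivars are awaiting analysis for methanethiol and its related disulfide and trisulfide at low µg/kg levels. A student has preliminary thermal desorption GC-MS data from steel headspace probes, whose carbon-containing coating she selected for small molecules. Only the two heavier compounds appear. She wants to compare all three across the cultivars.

Use thin-film SPME plus one glass-jacketed PDMS stir bar, sharing an unstirred headspace for 150 minutes at 40 °C, and desorb them simultaneously.

The reasoning starts with survival: methanethiol must be both captured and released intact. Carbon addresses only capture. Steel possibly converts thiol into polysulfides, erasing one signal while enlarging others. The pair avoids exposed steel and combines a large surface with extra sorbent volume.

That mechanism is tentative, and laboratories disagree on outcomes. Verify that purée fortified with only methanethiol, around 10 µg/kg, yields its peak without additional polysulfides.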